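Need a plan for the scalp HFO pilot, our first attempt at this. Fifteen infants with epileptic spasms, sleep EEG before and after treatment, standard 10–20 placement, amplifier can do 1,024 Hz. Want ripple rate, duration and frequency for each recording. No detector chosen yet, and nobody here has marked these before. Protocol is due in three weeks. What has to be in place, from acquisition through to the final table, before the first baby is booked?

You need a tested path from recording to table, so spend week one securing an experienced HFO reader and sample recordings, week two practicing marking, and week three doing a full dry run. Get ethics approval before booking, and specify that recording never delays treatment.

Record at 1,024 Hz, confirming that the hardware passband and export preserve at least 250 Hz. Aim for impedances below 5 kΩ, and add video, ECG and EMG. Capture an hour including sleep, ideally after a feed, at baseline and around day 14, logging medications.

Select ten minutes of clean NREM sleep, use a fixed bipolar montage, and filter at 80–250 Hz. I'd use the Hilbert detector in RIPPLELAB, starting at three standard deviations and four cycles, then freeze the settings after practice. If false detections overwhelm you, mark five minutes manually.

Review every candidate alongside the raw trace and time-frequency plot, because muscle and filtered spikes mimic ripples. Brief gamma bursts can also leak through the filter, so measure each event's peak frequency on the unfiltered signal, searching from well below 80 Hz and watching for mains noise. Count events peaking below 80 Hz separately as gamma. Have two readers independently score at least 20% of the coded files and check for missed events. Log thresholds in microvolts, since they can fall as hypsarrhythmia resolves.

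Give the table one row per recording, with infant, visit, minutes analyzed, usable channels, ripple count, rate per minute, median duration and median frequency, plus the gamma count. Count simultaneous detections across channels once, and leave duration and frequency blank when there are no ripples.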